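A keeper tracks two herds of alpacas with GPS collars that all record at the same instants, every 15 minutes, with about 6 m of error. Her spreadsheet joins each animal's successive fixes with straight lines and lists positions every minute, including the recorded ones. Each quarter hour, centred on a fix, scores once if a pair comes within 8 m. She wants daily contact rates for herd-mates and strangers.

Question 1. When can filling in tracks reduce contact between herd-mates?

It happens when separate smoothing shifts companions off their fixes and out of range, sometimes erasing more contacts than it reveals.

Question 2. Can that happen here?

It cannot. Her lines pass through simultaneous fixes, so every observed contact still scores its quarter hour.

Question 3. How should she proceed?

She should divide each pair's scoring quarter hours by days tracked, as usual. Rates will equal or exceed the raw ones, although the added meetings remain estimates.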